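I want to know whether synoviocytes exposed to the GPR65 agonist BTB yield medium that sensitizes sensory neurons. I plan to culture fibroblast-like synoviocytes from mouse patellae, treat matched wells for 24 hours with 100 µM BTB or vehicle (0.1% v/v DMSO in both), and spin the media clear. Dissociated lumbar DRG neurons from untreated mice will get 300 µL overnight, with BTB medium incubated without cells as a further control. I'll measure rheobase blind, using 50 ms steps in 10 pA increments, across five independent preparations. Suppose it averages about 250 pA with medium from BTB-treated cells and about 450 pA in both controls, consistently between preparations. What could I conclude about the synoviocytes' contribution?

The DMSO deserves a look first, since it touches both cell types and can affect membranes and secretion. At 0.1%, roughly 14 mM, it is usually well tolerated, and your design matches it. The vehicle medium contains both the carried-over solvent and whatever the solvent made the synoviocytes release. To explain a 200 pA drop, it would have to act strongly in one arm and not in another at the same concentration, so I would dismiss it.

BTB also survives the spin and reaches the neurons, where it could act on GPR65 or other targets overnight. Your cell-free control delivers at least as much compound, aged in the same way, yet gives the same rheobase as vehicle medium. Direct drug action therefore cannot explain the difference. Residual BTB could conceivably cooperate with a constitutively secreted factor, or be converted into an active metabolite, but nothing here points to either, and altered secretion is the simpler explanation.

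You could conclude that BTB-treated synoviocyte cultures yield medium that sensitizes DRG neurons, lowering rheobase by about 200 pA, or 44%, and that the cells are required for this effect. The likeliest reading is that BTB makes them release soluble sensitizing mediators. Identifying those mediators, or attributing the response to GPR65 specifically, would be a next step, for which receptor-deficient synoviocytes would be useful.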